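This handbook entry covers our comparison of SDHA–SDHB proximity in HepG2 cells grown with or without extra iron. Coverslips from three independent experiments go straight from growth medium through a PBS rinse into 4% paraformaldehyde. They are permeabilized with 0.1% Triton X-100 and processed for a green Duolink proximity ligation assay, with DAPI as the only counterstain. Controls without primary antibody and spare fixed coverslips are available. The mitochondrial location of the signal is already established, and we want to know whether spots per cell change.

Count these coverslips in the usual way. Spot counts for mitochondrial proteins become doubtful when live cells are loaded with MitoTracker Red CM-H2XRos before fixation, because that can reduce the spots detected. Counting then belongs on separate, dye-free coverslips. These cells went directly from growth medium to fixation without a mitochondrial dye, so they are already suitable.

1. Confirm that both conditions and their controls went through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification together. Differences in processing could otherwise resemble an effect of iron.

2. Choose fields in the DAPI channel, so that the abundance of spots does not influence which cells you sample.

3. Acquire z-stacks through whole cells, with the same settings throughout. A single plane misses spots above and below it.

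4. Make a maximum projection of every stack. Treating all images alike keeps their counts comparable.

5. Choose a common threshold using the negative controls and apply it to both conditions. Adjusting it for each group could create or hide a difference.

6. Divide total spots by the number of nuclei to obtain spots per cell. This accounts for fields that hold different numbers of cells.

7. Calculate one value per condition in each independent experiment, and compare conditions across the three experiments. Cells on the same coverslip are not independent repeats.

8. Measure mitochondrial area per cell by immunofluorescence on the spare coverslips. Cells with more mitochondria may give more spots without any change per unit of mitochondria.

9. If content differs, also report mean spots per cell divided by mean mitochondrial area per cell. Giving both figures lets readers see how much of the change follows content.

Report the comparison from the coverslips in hand. There is no dye-related loss to test for and no reason to repeat the assay.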